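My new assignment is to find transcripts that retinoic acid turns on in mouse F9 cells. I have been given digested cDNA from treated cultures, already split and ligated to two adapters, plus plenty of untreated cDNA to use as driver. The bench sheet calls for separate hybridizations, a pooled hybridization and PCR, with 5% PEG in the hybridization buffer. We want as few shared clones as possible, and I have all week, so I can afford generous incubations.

Only duplexes with a different adapter at each end amplify exponentially in suppression subtractive hybridization, and they arise after pooling, from whatever is still single-stranded. A generous first incubation improves normalization and subtraction, but leaves those strands so dilute that they barely anneal. If I go much past 18 hours and keep the buffer the same, I could end the week with an empty lane. Fresh driver contributes no adapter-bearing strands, and I can't rely on more cycles. I have to restart annealing by increasing PEG when I pool.

Here is what I'll do.

1. I'll mix 10 ng of each tester separately with 600 ng of driver in 5 µl of buffer containing 5% PEG 8000.
2. I'll overlay with oil, denature, and incubate at 68 °C for about 45 hours.
3. I'll combine the tubes with no second denaturation and take PEG to 15%. This is the step I must not miss. The addition equals pooled volume × (target − current)/(stock − target), so my 55% stock calls for 10 × (15 − 5)/(55 − 15) = 2.5 µl.
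4. I'll hybridize for 24 more hours, dilute, fill in the ends and run nested suppression PCR.

Should the addition prove impractical, my fallback is an 8-hour first step with poorer enrichment.

The evidence behind these times is narrow, and my input, sequence complexity, salt and PCR sensitivity could shift them. I'll therefore set up 8, 18 and 45 hours, each with and without extra PEG. Varying time alone would hide the interaction.

I'll look for product first, then compare each library with starting cDNA by qPCR. A marker spiked into the tester before adapter ligation, or a known treatment-specific transcript, should climb. Several abundant and rare shared transcripts should settle at similarly low but detectable levels. I'll clone the most enriched condition that amplifies dependably, remembering that mildly induced genes will probably benefit less.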